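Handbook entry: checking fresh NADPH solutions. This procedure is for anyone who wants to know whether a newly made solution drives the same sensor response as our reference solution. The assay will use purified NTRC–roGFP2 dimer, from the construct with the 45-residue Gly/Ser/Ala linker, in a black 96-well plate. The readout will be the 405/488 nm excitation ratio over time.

1. Take the 45-residue protein. This version fails to accumulate in human mitochondria or plant chloroplasts, where the 30-residue version is needed. A plate well requires no targeting, and both respond essentially the same to NADPH in vitro.
2. Use the dimer fraction, because the monomer does not respond.
3. Add each solution to a nominal 500 μM NADPH, so that the traces are comparable.
4. Include the inactive four-cysteine mutant, to expose changes unrelated to the reductase.
5. Compare the traces as usual, and keep the existing construct for this assay.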